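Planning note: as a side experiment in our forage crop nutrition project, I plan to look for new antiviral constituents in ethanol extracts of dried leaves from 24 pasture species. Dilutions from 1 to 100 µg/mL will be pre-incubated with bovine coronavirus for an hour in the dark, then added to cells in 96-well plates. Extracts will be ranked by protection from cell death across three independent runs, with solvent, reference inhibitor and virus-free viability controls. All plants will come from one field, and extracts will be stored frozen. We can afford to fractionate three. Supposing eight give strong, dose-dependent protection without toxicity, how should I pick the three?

My first instinct is to take the three most potent. That works for a library of distinct pure compounds, where each hit is a separate candidate. These are crude leaf extracts, though, and eight hits among 24 species could easily be the same familiar chemistry eight times. The controls deal with solvent effects and toxicity, while one field and frozen storage limit handling differences. None of that tells me whether a hit is new.

What would these leaves share? Ethanol extracts chlorophyll derivatives, and drying encourages breakdown to pheophorbides and related pigments. These enter membranes and generate singlet oxygen in light, so they can inactivate an enveloped virus at concentrations that spare cells. The dark pre-incubation helps, but only that hour is stated to be dark. Plating under cabinet or room lights could supply enough exposure, and I cannot assume the pigments are wholly inactive without light. Even at 0.1% of an extract, a pheophorbide would reach roughly 0.2 µM at the top dose, which I think is plausibly active, though results on such trace activity differ between labs.

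Tannins are the other obvious candidate, particularly if the collection includes sainfoin or trefoils. They bind proteins, and an hour with free virions favors exactly that kind of inactivation. Either class could give reproducible, dose-dependent protection without toxicity, so ranking on those features risks spending all three fractionations on known compounds.

I would therefore make the choice after a small cleanup of the eight hits, removing tannins with polyamide and green pigments with a solid-phase cartridge, then retesting beside the untreated extracts with light minimized throughout. Since cleanup can also remove interesting compounds, I would compare LC-UV-MS profiles before and after to see what was lost. I would fractionate up to three that retain strong activity and differ most in composition. If only one survives, I would fractionate only that one.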